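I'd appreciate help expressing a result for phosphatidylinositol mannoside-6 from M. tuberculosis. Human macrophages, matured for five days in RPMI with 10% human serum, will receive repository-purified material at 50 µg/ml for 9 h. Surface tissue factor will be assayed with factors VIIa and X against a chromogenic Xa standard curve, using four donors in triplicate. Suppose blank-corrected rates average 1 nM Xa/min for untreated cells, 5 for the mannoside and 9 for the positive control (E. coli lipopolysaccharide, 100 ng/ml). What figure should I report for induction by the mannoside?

Let's follow the mannoside from vial to readout. It is an amphiphile, so some may stick to plastic or bind serum lipoproteins, which lowers the free dose without creating a signal. Any solvent should be matched in the untreated wells. Serum and culture plastic may raise basal tissue factor, but our baseline includes that, and washing before adding VIIa and X removes serum inhibitors and free lipid.

Could retained mannoside, an anionic phospholipid, boost Xa generation directly? It would have to multiply the activity of existing tissue factor severalfold. That kind of enhancement mainly needs phosphatidylserine, and a bulky mannosylated inositol is a poor substitute.

We should also consider endotoxin, since serum helps deliver it to macrophages. Roughly 0.1 to 1 ng/ml could give a substantial response, which at our dose means 2 to 20 ng per mg of material. That is a small amount, so the lot's endotoxin value is worth reading. However, mycobacteria make no lipopolysaccharide, so it would have to enter during purification or handling, and repository preparations are normally screened for it. The mannoside is also an established TLR2 agonist, so we expect activity at this dose without any contaminant.

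We can therefore report a fivefold induction of surface tissue factor activity over untreated cells, from 1 to 5 nM Xa/min, at 50 µg/ml for 9 h, alongside ninefold for lipopolysaccharide. If we want a comparison with that control, the net increase is (5 − 1)/(9 − 1), or 50% of its response at these doses.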